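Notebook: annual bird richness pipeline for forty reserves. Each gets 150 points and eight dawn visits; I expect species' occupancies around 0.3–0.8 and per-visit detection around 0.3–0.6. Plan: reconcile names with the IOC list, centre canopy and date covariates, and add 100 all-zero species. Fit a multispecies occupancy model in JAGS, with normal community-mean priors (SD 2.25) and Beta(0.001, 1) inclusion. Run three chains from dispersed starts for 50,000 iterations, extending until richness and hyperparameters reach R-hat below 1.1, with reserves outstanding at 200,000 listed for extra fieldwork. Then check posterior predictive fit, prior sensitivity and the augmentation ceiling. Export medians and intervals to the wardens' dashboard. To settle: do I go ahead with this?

Before judging the sampler, we can ask how much uncertainty these surveys leave. Take the hardest expected species, with occupancy 0.3 and detection 0.3. Eight visits find it at an occupied point about 94% of the time, giving roughly a 28% chance of a record at any point. Across 150 independent points, the chance of missing it entirely is roughly one in 10²¹ or less. Even with considerable spatial dependence, we should record essentially every such species.

That makes 100 added species ample. The inclusion prior favours few unseen species, but the data already point the same way, and the community-mean priors are reasonable on the logit scale. Much rarer birds could change the picture, although the planned fit and sensitivity checks give us some protection there.

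Now consider what the chains will do. Richness will probably equal the observed count in every draw, or nearly every draw. R-hat compares variation between and within chains, so constant chains give us zero divided by zero. If one chain briefly admits an extra species, some versions of R-hat can instead stay above 1.1 despite practically identical answers. More iterations need not cure either case. Depending on how the code treats an undefined value, we could crash the pipeline or run to 200,000 iterations and request extra fieldwork precisely where the inventory is already complete.

I would go ahead with one change, to the stopping rule. Where richness is constant or almost constant at the same value across chains, we should exempt it from R-hat and judge convergence on the continuous occupancy and detection hyperparameters, so that this artefact cannot put a reserve on the fieldwork list. A zero-width interval is then a legitimate result under the model. I am quite confident that the original rule risks false alarms if the expected rates hold.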